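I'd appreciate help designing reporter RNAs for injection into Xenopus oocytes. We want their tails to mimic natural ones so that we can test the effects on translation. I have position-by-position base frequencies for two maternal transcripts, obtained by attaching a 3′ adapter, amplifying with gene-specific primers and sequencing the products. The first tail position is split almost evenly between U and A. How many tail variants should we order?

Hold the order until you know that oocytes contain the tails you intend to copy. That even split can appear in ligation-PCR amplicons while being largely absent by other methods, and deeper sequencing would preserve any bias. Obtain ribodepleted RNA-seq from the same oocyte stage, aiming for a few dozen reads across each transcript's genome-verified tail junction. Divide uridines by the reads covering each position, then compare both level and location with your table. Base the reporters on features that both preparations support, and don't describe unconfirmed variants as natural.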